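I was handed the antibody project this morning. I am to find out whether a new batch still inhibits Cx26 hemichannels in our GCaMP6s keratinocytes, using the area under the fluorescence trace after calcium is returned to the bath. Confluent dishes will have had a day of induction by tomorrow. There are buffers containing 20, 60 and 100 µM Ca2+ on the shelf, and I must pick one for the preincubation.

Most of the area in these traces belongs to a slow wave that peaks two or three minutes after Ca2+ returns, well after the initial spike. My ability to see inhibition depends on keeping that wave.

I would otherwise reach for the 20 µM bottle to open more channels. But that much deprivation can leave only the spike, and then my treated and untreated dishes would both give small areas. Perhaps the stores that amplify the influx run down, though that explanation is untested.

I will start with 60 µM for 15 minutes at room temperature. Since the boundary is poorly established, I will also try the other bottles, each with and without 100 µM flufenamic acid, and settle on the best separation.

Each fresh dish gets 20 seconds of baseline, ten minutes in 2 mM Ca2+, and about 0.4 µM ionomycin. I will divide the mean baseline-subtracted trace by its ionomycin peak and integrate between the two additions. If my untreated dishes lack the wave, I will check the starting and final Ca2+ before judging the antibody.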